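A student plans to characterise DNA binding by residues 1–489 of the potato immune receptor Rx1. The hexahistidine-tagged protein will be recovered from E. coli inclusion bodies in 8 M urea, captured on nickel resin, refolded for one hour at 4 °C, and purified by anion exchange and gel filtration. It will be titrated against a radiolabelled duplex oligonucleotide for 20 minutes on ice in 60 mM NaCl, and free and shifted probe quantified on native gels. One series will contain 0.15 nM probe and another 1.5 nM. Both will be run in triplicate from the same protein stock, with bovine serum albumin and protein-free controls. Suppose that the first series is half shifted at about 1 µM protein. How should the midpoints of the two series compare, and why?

I start from mass balance: for simple binding, total protein at half shift equals Kd plus half the probe concentration. That adds only 0.075 nM in one series and 0.75 nM in the other, both tiny beside 1 µM.

Could urea exposure and brief refolding leave so little active protein that I am really titrating it out? The midpoints would differ by about 0.7 nM divided by the active fraction. Even at 1% activity, that is only about 70 nM. Doubling the midpoint would need activity below roughly 0.1%, which seems unlikely for soluble material recovered through gel filtration.

I also wonder whether residual nickel or the histidine tag promotes DNA association, or whether tube walls remove protein. Two further columns should clear most nickel, and these effects would act almost equally on both series from one stock. They could alter the apparent affinity without separating the midpoints.

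I therefore expect both series to be half shifted at about 1 µM, with overlapping fraction-bound curves. The 1.5 nM series will give roughly tenfold stronger bands at equal specific activity. Protein is in large excess, so the midpoint reflects apparent affinity and is effectively independent of probe concentration.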